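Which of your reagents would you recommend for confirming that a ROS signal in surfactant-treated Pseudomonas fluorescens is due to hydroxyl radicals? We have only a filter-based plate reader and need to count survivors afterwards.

We recommend hydroxyphenyl fluorescein (HPF), read with standard fluorescein filters (about 485 nm excitation and 520 to 535 nm emission). It responds little to superoxide or hydrogen peroxide, and at working concentrations you can normally plate survivors from the same wells. It also detects peroxynitrite and peroxidase activity, so the attribution depends on your controls. APF is brighter but also detects hypochlorite, while H2DCFDA is suitable only as a general oxidation screen.

1. Wash mid-log cells and resuspend them at an OD600 of about 0.2 to 0.3 in clear minimal medium. Washing removes pyoverdine, the organism's own fluorescent pigment.
2. Load with 5 to 10 µM HPF for 30 minutes in the dark at 25 to 28 °C, and leave the dye in. Avoid DMSO as a solvent because it scavenges hydroxyl radicals.
3. Add surfactant and read in a black plate every 5 minutes for one to two hours, at fixed gain. Avoid bubbles, which distort readings.
4. Include untreated cells, treated cells without dye, and surfactant plus dye without cells. For a positive control, mix 100 µM ferrous salt with 1 mM peroxide, with and without surfactant, since micelles can alter fluorescence.
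5. Pretreat parallel wells with 50 to 100 mM thiourea or 250 to 500 µM dipyridyl, testing each alone too. Iron chelation induces pyoverdine, so give dipyridyl its own dye-free blank.
6. Dilute samples straight into a neutraliser suited to your surfactant, such as lecithin with polysorbate 80 for quaternary ammonium compounds, and plate. Check once that HPF does not change the counts.

Suppression by both additives supports hydroxyl radical formation, and improved survival would suggest that it contributes to killing. In E. coli, dipyridyl that is harmless alone can raise both signal and killing with a membrane-active agent. This varies by agent and may not apply to your organism, but check that it lowers the signal in surfactant-treated wells before counting a lack of rescue against radicals. Surfactants can also raise the signal simply by admitting more dye, so include heat-killed cells for comparison. For firmer identification, ask a collaborator about EPR spin trapping.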